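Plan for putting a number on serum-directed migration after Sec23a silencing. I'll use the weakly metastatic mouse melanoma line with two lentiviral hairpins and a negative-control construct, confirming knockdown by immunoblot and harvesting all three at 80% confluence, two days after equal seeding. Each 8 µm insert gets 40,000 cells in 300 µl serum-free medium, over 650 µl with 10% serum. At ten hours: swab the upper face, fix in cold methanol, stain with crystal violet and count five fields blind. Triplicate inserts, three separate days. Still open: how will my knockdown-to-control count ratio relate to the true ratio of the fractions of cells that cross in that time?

Each count is the number of cells seeded, multiplied by the fraction that crosses and the share of the membrane sampled. All three lines start with 40,000 cells and are sampled over the same area, so those two factors cancel in the ratio. Harvesting at matched confluence puts the cells in a comparable state, and swabbing, staining and blind counting treat them alike.

Could silencing Sec23a change proliferation enough to alter the number of cells underneath? Taking a doubling time of roughly 18 hours, cells growing at full speed for the entire ten hours would multiply about 1.47-fold. If knockdown lengthened that to 22 hours, the figure would be about 1.37-fold, and if it shortened it to 15 hours, about 1.59-fold. Either shifts the ratio by only 7 to 8%. Even that is generous, since freshly harvested cells need time to attach and start on the serum-free side. All three lines reaching 80% confluence two days after equal seeding also argues against a large growth difference, which would show much more over 48 hours than over ten. Growth is too small an effect here to change the reading.

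For the analysis, I'll average the five fields for each insert, average the three inserts, and divide each hairpin's mean by that day's control. The three days are the independent replicates, so I'll report the geometric mean ratio and its interval separately for each hairpin. Agreement between the hairpins, together with the immunoblot, supports attributing a change to Sec23a.

The knockdown-to-control count ratio should closely match the true ratio of crossing fractions, within sampling error. A ratio of 2 means that about twice the fraction of cells crossed in ten hours, and 0.5 means about half.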